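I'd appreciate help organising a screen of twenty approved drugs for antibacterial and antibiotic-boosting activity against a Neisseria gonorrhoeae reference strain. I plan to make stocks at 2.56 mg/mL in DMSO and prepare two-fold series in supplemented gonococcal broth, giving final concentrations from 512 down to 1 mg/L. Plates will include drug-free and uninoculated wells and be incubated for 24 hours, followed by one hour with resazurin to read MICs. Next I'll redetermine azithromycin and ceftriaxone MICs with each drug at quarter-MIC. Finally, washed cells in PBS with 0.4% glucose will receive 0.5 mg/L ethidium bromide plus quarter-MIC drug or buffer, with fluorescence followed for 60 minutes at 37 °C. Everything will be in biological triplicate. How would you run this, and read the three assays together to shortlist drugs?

Let's start with what goes into each well. Reaching 512 mg/L from a 2.56 mg/mL stock is only a fivefold dilution, so our top well contains 20% DMSO. Diluting in broth gives 10% at 256 mg/L, 5% at 128, 2.5% at 64 and 1.25% at 32. Gonococci are solvent-sensitive, and we should expect growth to suffer at roughly a few percent. An inert drug could therefore show an MIC around 64 to 256 mg/L while our drug-free and uninoculated wells look perfect.

Now we carry that forward. A quarter of that false MIC brings about 0.6 to 2.5% DMSO, itself a quarter of the inhibitory solvent dose. That could lower antibiotic MICs and increase ethidium entry relative to buffer, so all three assays could agree because of the solvent.

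We also need to ask what raises ethidium fluorescence. Blocked efflux does, but so do leaky membranes, and gonococci can autolyse appreciably during an hour in buffer. We need endpoint viability, a membrane integrity check and cell-free drug plus ethidium wells, with CCCP as a positive control.

As written, the screen will probably produce false hits, so we fix the solvent first. We run a DMSO-only series and hold every well at a tolerated level, probably 0.5 to 1%. At 1%, reaching 512 mg/L needs a 51.2 mg/mL stock. Where that won't dissolve, we use water if suitable or lower the top concentration, reporting uninhibited series as greater than that value and using a fixed, non-inhibitory dose in combinations. We then shortlist drugs that inhibit alone, or cut an antibiotic MIC at least fourfold against matched vehicle, favouring clinically achievable concentrations. Boosting plus ethidium accumulation in intact cells suggests reduced efflux, boosting alone suggests another mechanism, and accumulation alone isn't enough to shortlist.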